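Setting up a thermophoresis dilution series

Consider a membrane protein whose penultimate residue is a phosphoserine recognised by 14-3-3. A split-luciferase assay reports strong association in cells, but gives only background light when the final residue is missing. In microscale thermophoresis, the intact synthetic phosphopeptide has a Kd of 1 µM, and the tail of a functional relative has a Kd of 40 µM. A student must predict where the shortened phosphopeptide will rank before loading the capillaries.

Most people would rank it last, because it alone fails in cells. That reasoning can overestimate Kd tenfold or more. With 14-3-3 in excess at concentration P, cellular occupancy is about f × P/(Kd + P), where f is the fraction phosphorylated. Trimming the tail can lower f by hindering the kinase and leaving the phosphate less protected. Synthesis fixes f near one.

Predict from the variant's own parent instead. A penalty of about 3- to 25-fold gives 3 to 25 µM, which places the shortened peptide ahead of the functional relative. Few tails support this factor, so let the titration test it.

Mix about 10 nM labelled peptide with 14-3-3 gamma spanning 1 nM to 100 µM, and include an unphosphorylated control. Fit signal = baseline + amplitude × P/(Kd + P), then repeat with closer spacing around the midpoint.

If the ranking holds, affinity alone cannot account for the dark cells. Determine f on phosphate-affinity gels, identifying the bands with phosphatase-treated and serine-to-alanine samples, and compare early time points in a kinase reaction.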